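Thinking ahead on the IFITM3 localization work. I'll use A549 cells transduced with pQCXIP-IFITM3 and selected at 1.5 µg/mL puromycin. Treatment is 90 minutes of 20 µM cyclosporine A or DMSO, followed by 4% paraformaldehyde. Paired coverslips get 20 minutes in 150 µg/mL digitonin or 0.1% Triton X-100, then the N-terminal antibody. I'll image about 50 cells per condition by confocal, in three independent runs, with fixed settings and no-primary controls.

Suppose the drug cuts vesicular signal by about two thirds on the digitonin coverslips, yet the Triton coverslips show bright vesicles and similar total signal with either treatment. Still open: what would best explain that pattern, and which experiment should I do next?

Let's start with what Triton tells us: the protein is still there, so degradation can't explain a two-thirds loss. The N-terminus normally faces the cytosol, and the drug seems to hide it somewhere Triton can open. Endosomal sorting takes minutes to tens of minutes, so 90 minutes is enough.

Is our digitonin selective? We have about 120 µM, or roughly 60 nmol in half a millilitre, against a few nmol of cellular cholesterol. It won't run out and may breach some endosomes. But that would expose hidden epitopes and shrink our difference, so substantial protection evidently survives.

Could overexpression create the pattern? It might alter the fraction that moves, but both treatments use the same line, so we still need a drug-induced change. It mainly limits extrapolation to endogenous protein.

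Our best explanation is that cyclosporine A moves IFITM3 from the endosomal limiting membrane into intraluminal vesicles. Next we should do immunogold electron microscopy on sections, with and without drug, counting label in each location. Those vesicles are roughly 50 to 100 nm across, below confocal resolution of about 200 nm. We expect gold to shift inward, whereas an unchanged distribution would favour detergent-sensitive epitope masking.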